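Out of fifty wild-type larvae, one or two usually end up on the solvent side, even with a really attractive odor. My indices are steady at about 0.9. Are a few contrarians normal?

Yes, that's entirely normal. One or two larvae out of fifty on the solvent side is just what an index of about 0.9 looks like, and that is a very strong response. Larval chemotaxis works by biasing runs and turns, so an occasional animal sets off the wrong way, reaches a region where the gradient is shallow, and is still there when you count.

There's nothing to fix. Keep those larvae in the counts and carry on with the same protocol. If you later want to detect a subtle phenotype, add a weaker odor dilution that gives an index of around 0.5 to 0.6, since a response this close to ceiling can hide modest changes in sensitivity.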